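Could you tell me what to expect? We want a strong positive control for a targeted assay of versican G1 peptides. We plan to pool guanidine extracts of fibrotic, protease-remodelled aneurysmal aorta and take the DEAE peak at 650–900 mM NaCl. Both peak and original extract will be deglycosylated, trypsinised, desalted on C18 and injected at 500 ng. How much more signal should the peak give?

Most people would worry about salt suppressing ionisation, but your C18 step deals with that. My concern is that you are selecting from a mixed population of target molecules. What a column keeps reflects its own binding preference, which may not suit your assay. An antibody column does this to sugar-coated antigens: it captures a subset that can bind other antibodies less well, probably owing to different sugars.

Your peak favours versican with glycosaminoglycan chains. In remodelled aorta, much G1 can be present as versikine, a cleaved fragment that lacks them and elutes sooner. You could end up blaming a sound assay for a feeble control.

Expect less G1 signal from the peak than from the extract. Proteoglycan enrichment in this tissue is only around threefold, too little to cover the loss, though the evidence is too thin to give a figure for your peptides. Make the control from unfractionated pooled extract. If you try the column anyway, save the early peak, around 250–600 mM, and blot it beside the late one for versikine.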